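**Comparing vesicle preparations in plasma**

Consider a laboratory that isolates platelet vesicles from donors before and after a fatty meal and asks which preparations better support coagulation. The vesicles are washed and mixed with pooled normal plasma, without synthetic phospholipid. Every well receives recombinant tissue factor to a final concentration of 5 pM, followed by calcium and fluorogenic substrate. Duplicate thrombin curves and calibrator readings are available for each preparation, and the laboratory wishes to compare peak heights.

When washed vesicles alone must start coagulation, the plasma's tissue factor pathway inhibitor can leave weak samples with unfinished, erratic curves. Such assays need antibodies against that inhibitor, and plasma drawn into low-contact-activation tubes to keep blanks flat.

Here, however, 5 pM tissue factor supplies a strong trigger, and the vesicles provide the membrane surface. Antibody treatment is therefore unnecessary. Proceed as usual by applying the calibration, checking that curves finish and duplicates agree, and averaging the duplicate peaks. Then compare each donor's values before and after the meal.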